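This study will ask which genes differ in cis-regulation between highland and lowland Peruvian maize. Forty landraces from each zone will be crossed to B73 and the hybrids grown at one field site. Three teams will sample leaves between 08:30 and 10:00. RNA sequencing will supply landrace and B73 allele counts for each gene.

Highland and lowland hybrids will be planted in adjacent pairs within randomised blocks and sampled in field order, logging order, time, team and position. Ratios alone are insufficient protection, since at hundreds of maize leaf genes, a small minority, they vary with collection order.

After confirming that the groups overlap in order and position, we will regress log2(landrace/B73) on population, block, team and a cubic in order within team, weighted by read-count precision. We will report how many genes vary with order and how many with population. Any contrast lacking overlap will be declared confounded and repeated with interleaving.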